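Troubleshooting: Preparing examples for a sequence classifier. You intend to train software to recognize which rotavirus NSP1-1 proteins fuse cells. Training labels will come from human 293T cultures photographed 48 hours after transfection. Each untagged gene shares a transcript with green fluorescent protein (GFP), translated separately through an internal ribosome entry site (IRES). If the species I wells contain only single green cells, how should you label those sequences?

Most people would enter "inactive," which risks training the software on wrong answers. In 293T cells, two species I proteins fuse weakly alone at 18 hours, yet their IRES constructs give green, unfused cells at about 48. Construct and timing are both suspects.

Keep clear positives. Retest each negative beside its untagged gene alone, with the same backbone and equal DNA, at both times. Include empty vector, a known fusion protein and a GFP plasmid. Withhold negative labels if the known protein fails, and label any candidate that fuses in either format as active.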